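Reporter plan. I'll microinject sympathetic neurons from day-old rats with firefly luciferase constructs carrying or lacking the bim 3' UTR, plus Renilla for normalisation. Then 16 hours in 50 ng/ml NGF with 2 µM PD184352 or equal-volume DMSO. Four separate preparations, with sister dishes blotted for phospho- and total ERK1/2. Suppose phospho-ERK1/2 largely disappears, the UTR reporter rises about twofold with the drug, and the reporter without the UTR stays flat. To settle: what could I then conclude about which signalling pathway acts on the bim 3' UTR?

I could conclude that, in NGF-maintained sympathetic neurons, the MEK1/2–ERK1/2 pathway represses expression through the bim 3' UTR. Blocking the pathway relieves that repression and roughly doubles reporter output.

The blots would show that the drug hit its intended target, with phospho-ERK1/2 lost relative to total ERK1/2. The flat reporter without the UTR would locate the response in the UTR, since a general effect on the promoter, luciferase activity or cell health should affect both constructs. Renilla corrects for differences in injection and the number of surviving cells, and the DMSO dishes account for the solvent.

Could the effect belong to MEK5–ERK5 instead? NGF activates that pathway too, and MEK5 is similar enough to MEK1/2 that U0126 and PD98059 can inhibit it. For that to explain my result, 2 µM PD184352 would have to block MEK5 substantially. But this compound is considerably more potent against MEK1/2, suppressing ERK1/2 activation in cells at around 1 µM or below, whereas ERK5 inhibition takes roughly 10 µM or more. My dose sits in the range used to tell the two pathways apart, so MEK5 inhibition is an unlikely explanation and does not change the assignment.

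I will calculate firefly/Renilla for each construct, then the drug/DMSO ratio within each preparation, and compare those ratios between constructs across the four preparations. The key result is a ratio near two with the UTR and near one without it.

Luciferase output reflects both mRNA abundance and translation, so the conclusion concerns expression and leaves open which of those steps is regulated. The wording for the write-up would be: "MEK1/2–ERK1/2 signalling negatively regulates expression via the bim 3' UTR in sympathetic neurons maintained in NGF."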